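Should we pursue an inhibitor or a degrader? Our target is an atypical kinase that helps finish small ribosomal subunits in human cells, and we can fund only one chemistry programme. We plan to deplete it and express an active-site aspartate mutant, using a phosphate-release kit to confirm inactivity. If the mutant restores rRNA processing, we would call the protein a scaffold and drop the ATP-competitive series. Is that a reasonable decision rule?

That rule could discard a useful series. Your kit can miss a single cleavage if the products remain on the enzyme, and one cleavage per subunit may suffice. On matured 40S subunits, the nominally dead RIOK1 D324A contains density that fits ADP and a phospho-aspartate.

Incubate excess protein with alpha-labelled ATP, comparing wild type, your mutant and a variant that cannot bind nucleotide, each with and without particles. Denature timed samples, separate the nucleotides and calculate ADP/(ADP + ATP). Follow free phosphate in parallel. ADP above the non-binding control means that your mutant still splits ATP.

In that event, start by giving stalled wild-type and mutant particles buffer, ATP or non-hydrolysable AMP-PNP, and score the fraction of mature rRNA. Stimulation by the analogue argues against a hydrolysis requirement.

Even that would leave a case for inhibitors, because an ATP competitor also blocks binding, which your mutant may retain. Keep the inhibitor series in contention, and commit the budget only after you have examined binding and hydrolysis separately.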